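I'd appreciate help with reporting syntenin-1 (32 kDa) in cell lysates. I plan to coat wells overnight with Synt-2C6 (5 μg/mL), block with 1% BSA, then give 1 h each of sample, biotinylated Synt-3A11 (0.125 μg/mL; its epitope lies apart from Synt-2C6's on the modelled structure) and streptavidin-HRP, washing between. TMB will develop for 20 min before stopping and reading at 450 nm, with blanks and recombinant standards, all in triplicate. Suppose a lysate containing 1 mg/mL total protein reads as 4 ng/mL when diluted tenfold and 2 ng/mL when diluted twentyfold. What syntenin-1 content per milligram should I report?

I first wonder whether the capture antibody could obstruct the detector on a protein of only 32 kDa. The modelled epitopes are separate, and severe obstruction would prevent a usable standard curve. Partial obstruction should affect recombinant and cellular protein alike, so it would cost sensitivity but cancel in calibration.

What wouldn't cancel? The lysate contains detergent and other proteins that the standards may lack. If these interfered appreciably, halving their concentration should change the dilution-corrected result. Yet 4 ng/mL times ten and 2 ng/mL times twenty both give 40 ng/mL, so a substantial matrix effect is unlikely.

Cellular syntenin-1 could also differ from the standard in folding or bound partners. A permanently hidden fraction would escape the dilution check, but its PDZ interactions are generally weak and should largely dissociate at these dilutions. I see no particular reason to apply a correction.

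Dividing 40 ng/mL by the original 1 mg/mL, I would report 40 ng syntenin-1 per mg of total lysate protein, about 1.25 pmol/mg, stating that it was measured against recombinant standards and that the tenfold and twentyfold dilutions agreed.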